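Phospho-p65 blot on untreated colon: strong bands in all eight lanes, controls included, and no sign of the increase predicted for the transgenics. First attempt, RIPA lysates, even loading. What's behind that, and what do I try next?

My best bet is normal basal phospho-p65 plus overexposure, although untreated transgenics may simply have no increase. I'd work through these in order:

1. Rule out saturation with shorter exposures and 5, 10 and 20 µg loads, normalizing to total p65.
2. Check specificity using unstimulated and TNF-treated cells (20 ng/mL, 10 minutes) and phosphatase-treated lysate. With a mouse primary, run a secondary-only blot, since tissue IgG appears near 50 kDa.
3. Limit activation during harvest by snap freezing within minutes, then lysing cold with fresh phosphatase inhibitors.
4. Isolate the cells expressing the transgene, or stain sections for nuclear p65, since whole colon can dilute a local difference.

If the groups still match, try a TNF or LPS time course on explants, as the phenotype may need stimulation.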